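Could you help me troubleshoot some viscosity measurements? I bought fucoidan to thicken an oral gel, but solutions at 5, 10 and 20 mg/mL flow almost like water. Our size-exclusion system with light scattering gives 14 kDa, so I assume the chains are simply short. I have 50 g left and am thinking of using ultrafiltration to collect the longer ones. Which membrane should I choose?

Hold off on the membrane until you know that the powder contains fucoidan. Short chains could explain thin solutions, but so could mannitol or glucose, and a product lacking fucoidan can still produce a credible molecular weight.

Start with an infrared spectrum of the original powder. Missing sulfate absorption at 1210–1260 cm⁻¹ is a strong warning, whereas bands at 1000–1100 cm⁻¹ settle little.

Next, have a carbohydrate laboratory quantify fucose, glucose, mannitol and uronic acids, with and without acid hydrolysis. Ask for milligrams per gram of powder, because percentages of detected sugars do not measure purity. Order carbon and sulfur analysis too, and calculate 2.25 × (%S/%C) for approximate sulfates per sugar. Include a verified fucoidan if you can.

If fucose is a major component and both sulfate checks agree, fractionation is reasonable to explore. If other components dominate, call the product a mixture. If fucose or sulfate is lacking, replace it, since no membrane can enrich an absent polymer. For now, record your viscosities by lot and mass concentration, with identity marked unverified.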